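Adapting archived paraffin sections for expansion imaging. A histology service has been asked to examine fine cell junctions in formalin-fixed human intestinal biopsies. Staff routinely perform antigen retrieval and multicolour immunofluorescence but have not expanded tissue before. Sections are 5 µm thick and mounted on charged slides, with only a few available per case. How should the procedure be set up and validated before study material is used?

Start from the published expansion pathology (ExPath) protocol, using surplus intestine processed like the biopsies.

Dewax, retrieve and stain as usual, avoiding Cy5 and Alexa 647, then take reference images. Anchor with 0.1 mg/ml AcX overnight and gel on the slide for two hours at 37 °C. Digest with 8 U/ml proteinase K in buffer containing 25 mM EDTA for about three hours at 60 °C. Let the gel detach unforced, add DAPI and expand in water.

Across at least three blocks, including old ones, register images taken before and after expansion. Aim for roughly fourfold expansion, distortion below about 5%, continuous ZO-1 or E-cadherin outlines and clean no-primary controls.

Cracking calls for longer digestion, while faint junctions favour SDS denaturation with staining afterwards. Fix the protocol before starting cases, and reserve one slide from each.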